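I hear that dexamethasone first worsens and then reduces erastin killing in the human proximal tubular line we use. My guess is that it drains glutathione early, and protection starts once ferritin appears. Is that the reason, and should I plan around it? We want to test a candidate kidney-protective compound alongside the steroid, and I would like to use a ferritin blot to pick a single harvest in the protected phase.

Plan around the reversal, which is real in that line: death exceeds vehicle at 16 h of erastin and falls short of it at 24 h. The blot cannot choose your harvest, though, because ferritin is already up while the cells are sensitized.

The late protection needs the glucocorticoid receptor. Iron storage by ferritin is the probable route, but something else the receptor controls, such as membrane lipids, could account for it. Glutathione loss has been reported in cancer lines, and has not been shown to cause the early phase in your cells.

Pretreat sister wells for 16 h with vehicle, 1 µM dexamethasone, your compound, or both drugs. Add 5 µM erastin and measure death by annexin V/7-AAD at 16 h and 24 h. Carry erastin-free wells, plus separate rescues with 1 µM ferrostatin-1 and 50 µM deferoxamine, through three independent platings. With only the early harvest, you might blame the combination for harm that comes from the steroid's passing sensitization. Drop the blot as a timer, and judge each treatment against its matched controls at both hours.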